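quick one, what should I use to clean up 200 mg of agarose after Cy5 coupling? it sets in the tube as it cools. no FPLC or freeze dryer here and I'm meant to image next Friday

Use DMSO and acetone, since aqueous washing can leave free dye even after weeks. Allow about four days, working in the dark with solvent-resistant filters.

Chop the gel into 1 to 2 mm pieces and rinse with 130 mL water, 200 mL acetone and 7 mL DMSO. Dissolve completely in 27 mL DMSO (about 90 minutes), then add acetone until nothing more precipitates. Filter, rinse with 130 mL acetone and soak overnight in 270 mL. Filter, rinse with 70 mL water then 130 mL acetone, and air dry for two days.

Dyes differ and blank washes can mislead, so check your Cy5 inside the gel. Dissolve a little at 1.5% in boiling water, cast it and bleach a few 10 µm spots on the confocal. Watch for about eight minutes, following one for an hour. If fluorescence recovers, repeat the cleanup, so start now. Store it sealed and dark at 4 °C, and try it at about 1:10 in plain agarose, ideally by Wednesday.

Without those solvents, pour the warm solution into four volumes of ethanol, spin, redissolve and repeat twice, then air dry. That may leave dye, so run the same check. Skip desalting columns, because it will set in them.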